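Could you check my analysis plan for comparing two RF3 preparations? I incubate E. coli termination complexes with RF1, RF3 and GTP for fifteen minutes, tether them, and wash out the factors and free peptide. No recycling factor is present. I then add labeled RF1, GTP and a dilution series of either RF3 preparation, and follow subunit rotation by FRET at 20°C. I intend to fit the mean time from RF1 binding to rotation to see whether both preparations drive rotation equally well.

Your plan is sound. A slow, RF3-independent activation step adds about 30 s at 20°C when ribosomes terminate for the first time on a very short peptide. Yours completed that during the incubation, so you are watching rebinding and need no extra term.

Include zero RF3 and fit each series to τ = (K + [RF3])/(k0·K + k3·[RF3]), where K is the RF3 dissociation constant and k0 and k3 are the rotation rates without and with bound RF3. Share k0 between the fits, then compare K and k3.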